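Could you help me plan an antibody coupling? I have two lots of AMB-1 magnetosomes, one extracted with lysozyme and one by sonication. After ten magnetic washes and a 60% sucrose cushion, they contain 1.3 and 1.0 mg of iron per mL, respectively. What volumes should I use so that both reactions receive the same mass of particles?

Your readings combine released magnetosomes with any unbroken cells, which can survive both purification steps. Only about 25–45% of cellular iron is magnetite, so 90% lysis could inflate a reading by roughly 25–45%, enough to explain your gap. That is a calculated estimate, so check before coupling. Count cells in saved samples from before and after lysis with a permeant DNA stain, and search both lots by low-magnification electron microscopy. If cells remain, disrupt, repurify and remeasure. Then divide your target iron mass by each concentration to get the volumes.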